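Adding subjects to one batch reduces sampling error, but leaves differences between batches unmeasured. Vaccine testing illustrates this. Two cohorts of rabbits given an identical vaccine can produce antibodies that differ in their power to inhibit parasites, for unknown reasons. However precisely the first cohort is measured, treating its potency as a constant can create or hide an apparent difference between vaccines.

**Worked case**

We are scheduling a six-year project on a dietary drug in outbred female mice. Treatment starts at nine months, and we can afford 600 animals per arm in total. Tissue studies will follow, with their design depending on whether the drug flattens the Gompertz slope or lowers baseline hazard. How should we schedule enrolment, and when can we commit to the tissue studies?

A later investment depends here on an estimate that could be peculiar to one batch. A single intake would resemble the first rabbit cohort, and its slope effect the supposedly constant potency. Its narrow interval could commit us to explaining an effect that never returns. Concurrent controls, which repair the vaccine comparison, are not enough here.

Even with 300 mice per arm and an agreeing hazard ratio, a second cohort can divide the benefit very differently between slope and baseline. Enrol two independently bred cohorts of 300 per arm, perhaps a year apart, each with its own controls. Fit them separately from treatment onset, and compare both parameter effects. Commit only if direction and size recur. Otherwise, report the survival results and leave the drug unclassified.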